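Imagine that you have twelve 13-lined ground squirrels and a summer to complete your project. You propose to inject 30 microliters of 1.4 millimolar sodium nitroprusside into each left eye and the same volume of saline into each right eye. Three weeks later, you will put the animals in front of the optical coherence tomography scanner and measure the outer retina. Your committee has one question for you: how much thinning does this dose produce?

Every squirrel in that proposal gets nitroprusside, and that is what would catch a retinal specialist's attention. At this concentration, the saline eye can degenerate too, so you have no retina that you can trust to be normal.

Try some imaginary numbers. Both eyes start at 100 units. The left falls to 60 and the right to 80. Compare them and you announce 25 percent thinning, when the left eye really lost 40.

So randomly assign some animals to saline in both eyes, and scan everyone before you inject. On day 21, return to the same locations, divide each eye's thickness by its starting value, and subtract that from one. Average those losses for the nitroprusside eyes, then take away the average for the saline-only squirrels. Your sample size is the number of animals.

Now do it again for the treated animals' right eyes, and have a masked grader count those with lesions. We know too little about this injury to offer you a correction factor, so you must measure it yourself.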